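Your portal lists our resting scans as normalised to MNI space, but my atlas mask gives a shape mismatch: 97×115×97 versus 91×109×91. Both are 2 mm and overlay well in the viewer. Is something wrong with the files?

Nothing is wrong with the files. A 97×115×97 grid is typical of MNI152NLin2009cAsym, the fMRIPrep default, while 91×109×91 is the grid of FSL's MNI152NLin6Asym and many atlases. Your viewer aligns them by their millimetre coordinates, whereas your code compares the arrays directly.

The two templates also differ slightly in anatomy, so the best fix is to get your atlas in the same template as the scans. Check the "space-" label in the scan filenames, then look on TemplateFlow, which has Schaefer and Harvard-Oxford in both versions.

If yours isn't available, resample the mask to the scan grid. In nilearn, use resample_to_img(atlas, scan, interpolation="nearest"), since nearest neighbour keeps the labels intact. This is usually adequate for large cortical parcels. For small structures such as thalamic nuclei, where a millimetre or two matters, apply TemplateFlow's transform between the templates using antsApplyTransforms with GenericLabel interpolation and a scan volume as the reference.

Avoid cropping or padding the array by hand, because the origins differ and the left-right storage order may too. Afterwards, confirm that the shapes and affines match, that no labels have vanished, and that a left hemisphere region is still on the left. The same mask will then serve for every scan on that grid.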